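A treatment can change how a signal is made, and so misrepresent what the signal stands for. Degrading the gene regulators CBP and p300, for example, can boost output from an introduced gene. When that gene's protein is assayed for chromosome binding, the surplus may conceal a weaker grip.

Similarly, driving lipid droplets into lysosomes, the cell's acidic recycling compartments, can make those compartments less acidic. A probe that recognises delivery by acidity then probably misses droplets just where delivery is greatest.

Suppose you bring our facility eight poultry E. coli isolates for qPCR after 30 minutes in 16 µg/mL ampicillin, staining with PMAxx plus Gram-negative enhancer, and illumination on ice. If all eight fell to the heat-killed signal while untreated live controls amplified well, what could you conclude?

Your treatment could be acting on the reporting step, which here is entry of the dye that blocks amplification. Like protein output or lysosomal acidity, permeability can shift independently of what you want measured. Living cells would then read as dead, and resistance would go unrecorded.

We would report all eight as indeterminate. Enhancer can abolish the signal of ampicillin-exposed resistant E. coli, possibly through wall stress, while live and heat-killed controls behave perfectly. Don't abandon it altogether, since the same limited evidence shows that tetracycline needs it. Choose conditions for each drug using exposed resistant and susceptible strains. For ampicillin, repeat with 25 µM PMAxx alone, require that only the susceptible control is strongly suppressed, and confirm by broth microdilution.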